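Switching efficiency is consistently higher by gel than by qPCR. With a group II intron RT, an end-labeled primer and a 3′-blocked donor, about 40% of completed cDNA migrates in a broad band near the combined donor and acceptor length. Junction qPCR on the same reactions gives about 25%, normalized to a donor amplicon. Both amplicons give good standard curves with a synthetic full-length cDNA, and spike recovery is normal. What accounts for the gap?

My first suspect is that part of the band contains no acceptor. A group II intron RT can jump to another donor despite the 3′ block, at its end or internally, and free primer may initiate directly at template ends. These products can run at the expected length, so the gel counts them while junction qPCR doesn't.

The qPCR may also miss real switches. Non-templated addition and imprecise entry give junctions with extra or missing bases, which amplify poorly if a primer or probe spans them. Your standard curves and spikes wouldn't reveal this, because the synthetic cDNA has a perfect junction.

The other strong candidate is the denominator. The gel figure is a fraction of completed cDNA, whereas the donor amplicon counts every cDNA long enough to contain it, including those that stalled before the donor end. If only about 60% of those reach the end, that alone turns 40% into 25%. Second donor copies can inflate that count too. Less likely, the band includes fold-back products.

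Start by requantifying the existing gel, with every product long enough to contain the donor amplicon in the denominator. If the result falls to about 25%, the denominator could explain the gap. Either way, run no-acceptor and primer-plus-acceptor reactions, looking in the same size window, and check for free primer on a native gel. Also repeat the qPCR with primers flanking the junction, set back about ten nucleotides on each side if length allows, and use dye detection. A rise toward 40% implicates junction variation. The whole discrepancy is only about 0.7 cycle, so use triplicates with standards on the same plate.

To settle what the band contains, excise and sequence it, amplifying without an acceptor-specific primer. About 100 independent reads give fractions within roughly ten percentage points, though amplification bias can skew them. Multiply the band's intensity by the fraction of reads running from a properly primed, completed donor copy into acceptor, allowing a few extra junction bases. Divide by all completed donor signal, switched or not, leaving out directly initiated products.

I'd report that estimate with its denominator stated, and treat the present qPCR as a measure of near-exact junctions. Without sequencing, 40% is an upper bound on acceptor switching, and subtracting the no-acceptor signal is only approximate, because donor and acceptor can compete for enzyme.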